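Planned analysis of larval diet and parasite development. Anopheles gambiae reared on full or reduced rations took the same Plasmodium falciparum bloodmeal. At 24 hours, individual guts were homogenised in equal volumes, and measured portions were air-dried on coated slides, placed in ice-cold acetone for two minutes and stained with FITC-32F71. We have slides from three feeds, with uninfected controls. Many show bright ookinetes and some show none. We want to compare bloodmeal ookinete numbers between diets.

The slides will be counted and analysed in the ordinary way. Blank preparations stained with 32F71 are suspect when the material has been fixed in paraformaldehyde, which apparently prevents this antibody from recognising ookinetes. These smears were fixed in acetone, which preserves binding, and the bright parasites agree with that. No change of preparation is needed.

1. A colleague will code the slides so that the reader does not know the diet.
2. The reader will examine the uninfected controls to establish the appearance of background fluorescence and debris.
3. Each spot will be scanned completely at a constant magnification. Elongated, outlined ookinetes will be tallied separately from round and partly transformed forms.
4. Spots that have detached or cannot be read will be excluded before decoding. Intact spots without ookinetes will be retained as zeros, meaning that none was present in the portion examined.
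5. Ookinetes per gut will be estimated as the spot count multiplied by the homogenate volume and divided by the volume spotted.
6. Raw counts will be analysed by negative binomial regression, with diet and feed as factors and the logarithm of the fraction examined as an offset. The mosquito will be the unit of observation.
7. We will report the ratio of mean counts between diets with its 95% confidence interval. We will also show each feed separately, together with the proportion of mosquitoes in which ookinetes were detected.
8. If mosquitoes remain from these cohorts, conventional oocyst counts on day 10 will be reported as a separate outcome. They are expected to be lower, since many ookinetes never establish.

Conclusions will concern ookinete abundance in the bloodmeal. Homogenates retain no information about position, so we will make no claim about where parasites enter the gut wall. That limit does not affect the planned comparison of diets.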